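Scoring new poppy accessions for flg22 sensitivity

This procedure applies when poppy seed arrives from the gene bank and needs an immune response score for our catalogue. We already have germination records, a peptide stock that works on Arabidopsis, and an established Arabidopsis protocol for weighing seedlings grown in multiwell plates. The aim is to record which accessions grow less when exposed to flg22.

1. Leave sucrose out of the liquid treatment medium. The 1% used for Arabidopsis can make responsive poppies appear insensitive.
2. Before scoring accessions, compare water with 5 µM flg22 at both 0% and 1% sucrose, changing nothing else. Evidence for masking is limited, so confirm it locally.
3. Judge the medium by healthy poppy controls and repeatable inhibition. Arabidopsis responds despite sucrose, so it checks only the peptide.
4. Retest without sucrose any negative obtained with it, because the score may reflect the medium rather than the genotype.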